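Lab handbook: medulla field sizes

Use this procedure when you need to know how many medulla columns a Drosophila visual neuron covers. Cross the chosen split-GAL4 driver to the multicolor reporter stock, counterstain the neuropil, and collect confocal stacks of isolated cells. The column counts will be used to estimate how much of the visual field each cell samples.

1. Treat unexpectedly small fields as provisional. One split-GAL4 line reportedly shortens fan-shaped body arbors, which warrants checking medulla drivers too.
2. Compare any co-labeled known types with an unrelated line, using one reporter and several brains each. Smaller fields in yours mean your target may be underestimated.
3. Whatever that shows, confirm the target with another driver, preferably sharing neither hemidriver, or else electron microscopy. More cells from your line would repeat any distortion.
4. Until then, calculate visual coverage for both measured and full-sized fields, and keep only conclusions that survive both.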